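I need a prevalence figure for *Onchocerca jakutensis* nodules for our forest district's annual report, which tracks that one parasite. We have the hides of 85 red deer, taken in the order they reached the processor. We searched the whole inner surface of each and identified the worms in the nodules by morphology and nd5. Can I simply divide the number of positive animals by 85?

Yes, you can. Hides mislead when a survey asks about *O. flexuosa* or overall species composition, because that worm's nodules usually stay behind on the back muscles after skinning. Your report concerns only *O. jakutensis* nodules, which come away attached to the hide, so you examined the right material and need no carcass search.

Count each deer with at least one confirmed nodule once, divide by 85, and add a 95% binomial confidence interval, such as the Wilson interval. Label the figure as the prevalence of *O. jakutensis* nodules among the processed deer.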